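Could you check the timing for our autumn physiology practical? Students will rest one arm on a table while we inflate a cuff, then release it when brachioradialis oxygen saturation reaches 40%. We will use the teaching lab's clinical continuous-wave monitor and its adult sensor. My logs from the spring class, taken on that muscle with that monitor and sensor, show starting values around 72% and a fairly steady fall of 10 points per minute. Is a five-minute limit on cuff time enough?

Yes, it should be enough for most students, and simple extrapolation is the right way to plan it.

This calculation goes wrong when the rate comes from one instrument and is applied to another. A time-domain system, for example, may show less than half the fall of a clinical continuous-wave monitor, making a borrowed release target impractical. Your logs come from the monitor, sensor and muscle you will use again, in a similar group of people. They are already the reference you need.

1. Calculate the time as baseline minus target, divided by rate: (72 − 40) / 10 = 3.2 minutes.
2. Allow for individual variation. From 72%, anyone averaging at least 6.4 points per minute will reach the target within your limit.
3. Confirm that the finger pulse disappears after inflation, as you normally would.
4. Release at 40% or five minutes, whichever comes first, and record which applied.

You can keep your timetable without rescaling the rate or running a separate pilot.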